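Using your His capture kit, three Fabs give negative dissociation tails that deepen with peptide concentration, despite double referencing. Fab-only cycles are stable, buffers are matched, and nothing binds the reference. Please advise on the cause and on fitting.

The most likely cause is that peptide binding accelerates loss of Fab held by a single His tag. Once the peptide dissociates, the missing Fab leaves the response below baseline. Double referencing cannot correct this because even Fab-loaded blanks lack the extra loss. Losing just 1% of a 50 kDa Fab cancels about 25% of a 2 kDa peptide's maximum signal.

Check these possibilities in order:

1. Binding itself may weaken capture, which can affect several Fabs alike, although the mechanism is uncertain. Inject the top concentration over an unrelated His-tagged protein captured at a similar level, which should be unaffected. On the Fab, a tail that recovers to zero suggests a reversible change, whereas a persistent offset suggests loss.

2. The peptide may compete for the anti-His antibody, particularly if it is His-tagged or histidine-rich. A lasting drop on the unrelated protein suggests displacement, so use untagged peptide or another capture method. Direct competition is less likely if your clean reference also carries anti-His antibody, although a small peptide signal is easily missed.

3. Something in the peptide stock, such as residual TFA, may weaken capture. This would also affect the unrelated protein. Measure the pH of the highest concentration sample, even if the buffers are nominally matched, and retest after desalting or counterion exchange.

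For the existing data, fit the phases separately, since a global 1:1 fit forces decay to zero and biases the rates. Avoid absorbing the tails into a drift term or simply cropping them.

Keep each association curve only up to its plateau, before any downturn, and fit R = Req × (1 − exp(−kobs × t)). The slope of kobs against molar concentration gives ka. Fit dissociation from the end of injection to R = A × exp(−kd × t) + offset, letting the offset go negative to allow for lost Fab. Then KD = kd/ka. If the rates are too fast to resolve, fit steady state responses taken before any downturn and report only KD.

Check that kobs is linear with an intercept compatible with kd, and that kd does not rise with concentration. Confirm that the constants hold when you shift the windows or drop the highest concentration, and report all exclusions.

A constant offset only approximates continuing loss, so some bias may remain. If estimates move or residuals curve, amine couple the Fabs or use an anti-Fab capture surface. Aim for a peptide Rmax of 20 to 30 RU, which requires roughly 500 to 750 RU of active Fab for a 2 kDa peptide. Biotinylated Fab on streptavidin is a good fallback.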